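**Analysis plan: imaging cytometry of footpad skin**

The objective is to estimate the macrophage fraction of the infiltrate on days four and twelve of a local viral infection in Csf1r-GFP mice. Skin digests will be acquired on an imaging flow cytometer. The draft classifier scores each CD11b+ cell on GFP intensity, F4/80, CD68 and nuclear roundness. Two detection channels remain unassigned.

The free channels will carry Ly6G (clone 1A8) and Ly6C, and CD11b+ singlets will be split on these before classification. Otherwise, the classifier could accept Ly6G+ cells, which can share all three signals and a mononuclear appearance despite probably not deriving from monocytes. Day twelve is especially vulnerable because they can accumulate after monocytes.

Only Ly6G− cells will be eligible for the monocyte/macrophage class, whose share cannot exceed 100% minus the Ly6G+ percentage. Ly6G+ cells will be reported by phenotype, with uncertain assignments checked in separate CX3CR1 reporter mice.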